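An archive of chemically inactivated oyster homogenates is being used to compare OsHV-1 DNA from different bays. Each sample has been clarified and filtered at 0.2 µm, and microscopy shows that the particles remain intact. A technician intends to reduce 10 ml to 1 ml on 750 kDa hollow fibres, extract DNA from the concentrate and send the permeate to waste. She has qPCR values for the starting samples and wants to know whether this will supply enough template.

The genomes measured in a concentrate are those that entered the system, less those that crossed the membrane or stayed on its surfaces. Because pores vary around a nominal size, a 750 kDa module can let several percent of OsHV-1 through.

That passage causes trouble when permeate from live, heavily infected material is given to susceptible oysters as a supposedly harmless fraction. A twentieth of a very large dose can still kill about as well as the whole. Here the material is inactivated and the permeate is discarded. The result depends only on how much DNA is kept, so the 750 kDa module is a reasonable choice.

Let C be the feed concentration, F the volume reduction factor and R the fraction recovered. Conservation of genomes gives a final concentration of C × F × R. With F = 10 and R near 0.95, the best expectation is about 9.5 times C, before handling losses. The difference from a perfect tenfold gain is less than a tenth of a qPCR cycle.

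She can proceed in the ordinary way.

1. Multiply each starting concentration by the expected gain, and compare it with the downstream assay's requirement, allowing for extraction losses.
2. Reserve a little feed, then concentrate 10 ml to 1 ml within the manufacturer's operating limits.
3. Drain the module thoroughly and record the recovered volume, since liquid left in tubing can matter at this scale.
4. Extract feed and concentrate in the same way and quantify both by qPCR.
5. Calculate R as concentrate concentration times concentrate volume, divided by feed concentration times feed volume.
6. Use the extracts that meet the template requirement, cleaning or replacing the flow path between samples to prevent carryover.

Recovery varies among modules, so the first sample provides a useful check on yield. Nothing here calls for a tighter membrane or an oyster survival assay.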